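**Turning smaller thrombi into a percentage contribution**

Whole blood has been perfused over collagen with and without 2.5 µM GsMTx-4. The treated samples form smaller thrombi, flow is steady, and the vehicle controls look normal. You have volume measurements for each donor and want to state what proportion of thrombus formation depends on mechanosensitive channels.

Using vehicle as the reference can overestimate that proportion. This dose also lowers calcium responses through P2X1 by approximately 40%, and P2X1 promotes thrombus growth in whole blood.

Repeat the perfusion with 1 µM NF449 alone (N) and with NF449 plus GsMTx-4 (NG), alongside your original conditions, matching solvent throughout. Verify full blockade by showing that NF449 abolishes the calcium response to 10 µM α,β-methylene ATP in apyrase-protected washed platelets. Calculate 100 × (1 − NG/N) per donor, and label it the GsMTx-4-sensitive percentage under P2X1 blockade.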